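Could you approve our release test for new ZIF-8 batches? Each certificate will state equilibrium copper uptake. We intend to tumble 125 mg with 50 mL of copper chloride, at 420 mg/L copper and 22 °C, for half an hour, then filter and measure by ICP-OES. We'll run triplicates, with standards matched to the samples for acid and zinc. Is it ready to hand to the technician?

Interference from dissolved zinc would be most people's first query, and your matched standards deal with it. I'm less comfortable with stopping the clock early on a material that may still be changing. A short test is usually excused on the grounds that waiting could only add to the uptake. But if the liquid converts one solid into another, some of what was captured may return to solution, and the short test then flatters the material.

ZIF-8 can turn into a different crystalline phase in copper chloride, and half an hour may fall close to its best moment. Your certificates would then promise more than the powder retains. Triplicates won't expose this, since they all stop at the same point on the curve.

At about your dose and concentration, copper uptake can peak and then settle 20–25% below a perfectly repeatable 30-minute value, even with sorbent to spare. The explanation is probably weak binding combined with framework collapse. Findings elsewhere are mixed, so establish what your own powder does before fixing the method.

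Run triplicates at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours, filtering immediately. Look for dissolved copper climbing from a minimum by more than the scatter. Compare diffraction patterns before and after, and if the phase changes, have the certificate say that the value belongs to the transformed solid. Give the technician a contact time within the late stretch where successive readings agree.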